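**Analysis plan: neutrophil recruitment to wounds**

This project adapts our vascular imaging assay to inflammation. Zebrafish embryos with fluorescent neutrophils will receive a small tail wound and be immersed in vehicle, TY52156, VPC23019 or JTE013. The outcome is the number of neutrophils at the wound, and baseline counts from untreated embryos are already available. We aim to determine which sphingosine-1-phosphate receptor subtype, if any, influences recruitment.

All three compounds owe their subtype labels to mammals, so attribution will instead follow zebrafish rescue tests. We will inject s1pr1, s1pr2, s1pr3a or s1pr5a mRNA at the one-cell stage and expose each group to each compound or vehicle from 5.5 to 24 hours post fertilization. A treatment counts as selective if it reduces the affected fraction for just one receptor. On sparse evidence, we anticipate S1pr1 selectivity from 100 µM TY52156, blockade of all four from 50 µM VPC23019, and no S1pr2 rescue from 50 µM JTE013. Recruitment effects will require genetic confirmation.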